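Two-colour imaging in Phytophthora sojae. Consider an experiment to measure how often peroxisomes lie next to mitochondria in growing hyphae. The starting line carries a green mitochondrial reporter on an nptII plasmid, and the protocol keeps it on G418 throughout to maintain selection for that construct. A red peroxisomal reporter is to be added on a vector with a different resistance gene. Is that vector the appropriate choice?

Continuous G418 selection settles the matter, because this recipient has to stay resistant. Reusing nptII becomes an option when a line has lost all resistance and detectable transcript during drug-free subculture. An Avr1b-1 knock-out of P7063 in that condition can be reselected, alongside a no-plasmid control, even though it remains PCR-positive. Here, cells would grow on G418 whether or not they took up the red reporter, so the drug could not distinguish them. Introduce the reporter with a second marker that works in the strain, and maintain G418 for the first.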